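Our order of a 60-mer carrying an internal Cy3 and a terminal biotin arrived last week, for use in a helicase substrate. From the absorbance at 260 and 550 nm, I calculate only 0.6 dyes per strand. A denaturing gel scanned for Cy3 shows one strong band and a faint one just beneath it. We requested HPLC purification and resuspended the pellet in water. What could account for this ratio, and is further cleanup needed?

Check the calculation first, since a 60-mer absorbs far more than its dye. Use the supplier's extinction coefficient for the oligo (roughly 600,000 per molar per cm), 150,000 for Cy3, and subtract about 8% of A550 from A260. Full labelling should give an A550/A260 near 0.25. Some suppliers use 136,000 for Cy3, and attachment to DNA alters its absorbance, so a modest shortfall is common. Remeasure a full spectrum in buffer at pH 7.5 to 8, with A550 above 0.1.

If 0.6 holds, the likeliest cause is unlabelled DNA, which a Cy3 scan cannot show. This is particularly plausible if the dye was coupled to an amino linker after synthesis. If it went in as a phosphoramidite, nearly every full-length strand should carry it, pointing instead to truncations or damaged dye. The faint lower band is probably a slightly shorter product and cannot explain the gap.

Rerun about 5 pmol, scan for Cy3, then stain with SYBR Gold. Unlabelled strands usually run slightly faster. Also request the supplier's mass spectrum, which will confirm both modifications.

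If there is one main species of the right mass, use it without cleanup. If there is substantial unlabelled DNA, ask for a replacement or PAGE purify, expecting to lose up to half. That matters for quantitative bulk kinetics, but rarely for single-molecule imaging, where dark strands go unseen.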